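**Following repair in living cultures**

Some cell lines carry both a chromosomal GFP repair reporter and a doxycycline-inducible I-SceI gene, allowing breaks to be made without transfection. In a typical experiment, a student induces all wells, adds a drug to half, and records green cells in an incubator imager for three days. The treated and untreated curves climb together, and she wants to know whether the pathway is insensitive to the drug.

An imager counts green cells regardless of their origin. If a drug activates the reporter independently of the nuclease while also suppressing repair, the two curves can coincide. More frequent imaging will not separate these effects.

For each drug and reporter, therefore, record treated and vehicle wells without nuclease over the same period and at the same dose. Because inducible genes can leak, reporter cells lacking I-SceI make the cleanest control. Evidence for drug-induced background is limited, and these wells establish whether it applies. If their curves match, interpret the induced wells normally.

If the drug adds appreciable background relative to the induced signal, the experiment is confounded. Subtracting curves assumes an additivity that may not hold. Instead, pretreat for about two hours, transfect pre-cut, non-replicating reporters alongside separate intact controls, and perform flow cytometry at 24 hours, confirming an unchanged cell cycle. For each treatment, percent repair is 100 × F(cut)/F(intact), where F is positive count times mean intensity, divided by that product for a cotransfected marker. Lacking native chromatin and replication, plasmids support but cannot prove chromosomal inhibition.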